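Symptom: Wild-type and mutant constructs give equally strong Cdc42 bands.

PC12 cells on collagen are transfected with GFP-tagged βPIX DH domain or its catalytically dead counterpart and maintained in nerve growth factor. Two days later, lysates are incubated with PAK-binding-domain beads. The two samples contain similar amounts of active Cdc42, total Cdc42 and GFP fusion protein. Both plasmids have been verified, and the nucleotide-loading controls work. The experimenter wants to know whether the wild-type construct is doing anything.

Possible cause: Both constructs may be activating Cdc42. Dbl-family GEFs are restrained when active non-muscle myosin II binds their DH domains. An abundant fragment, even a dead one, can compete for myosin and apparently let endogenous GEFs loose. Equal bands cannot distinguish two inactive constructs from two activating ones.

Main remedy: Repeat the experiment with GFP alone as the reference. For every lysate, divide bead-bound Cdc42 by input Cdc42, then scale the values so that GFP alone equals 1. If equally expressed fragments both sit similarly above 1, suspect a noncatalytic action. If both remain near 1, neither has a detectable effect.

Follow-up checks:

1. Review everything the fragment binds. Sequestered substrates or activators predict a fall in activity, and sequestered inhibitors predict a rise.

2. Standardize the interval between adding nerve growth factor and lysis. This factor briefly dissociates myosin from βPIX within about ten minutes.

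3. Recover endogenous βPIX with an antibody whose epitope lies outside DH. Blot for myosin IIB, and look for a reduced myosin-to-βPIX ratio with both fragments.

4. Include blebbistatin, initially at 50 µM for 30–60 minutes, to see whether inhibiting myosin reproduces the activation.

5. Probe the pull-downs for Rac1 too. Neuronal cells may respond mainly through Cdc42, but this needs confirming.

6. Coexpress dominant negative PAK1. Active Cdc42 can itself dissociate the complex, apparently via PAK1, so continued displacement argues against that reverse explanation.

7. Knock down endogenous GEFs and see whether activation shrinks. Removing βPIX alone may be insufficient.

Limits: This explanation has little direct evidence, findings vary among laboratories, and other mechanisms remain possible. Confirm it in your own cultures with the checks above. Do not extend it to full-length dead GEFs or cells in which myosin carries little GEF.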